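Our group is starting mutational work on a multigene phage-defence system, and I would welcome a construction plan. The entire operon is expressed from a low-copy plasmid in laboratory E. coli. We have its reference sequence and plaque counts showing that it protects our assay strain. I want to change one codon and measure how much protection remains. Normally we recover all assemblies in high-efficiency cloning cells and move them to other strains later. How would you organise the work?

The most important choice is the first strain that receives the assembly. A general cloning strain can yield only broken copies of a defence operon, perhaps because the active system harms it. Transfer to your assay strain will not repair them, so a harmless edit could appear to abolish defence.

Start by sequencing the wild-type plasmid from your protected assay strain. If it is intact, use that strain for cloning, whatever its transformation efficiency. If you cannot confirm a suitable host, transform a wild-type assembly into several strains and choose the one giving the largest fraction of intact, active clones.

Next, create the codon change in a plasmid containing just the target gene, and verify it. Amplify that gene, together with two overlapping fragments that make up the rest of the operon plasmid. Gel-purify and join all three, and set up a matching reaction with the unedited gene.

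Transform both reactions directly into the chosen host, with no intermediate strain. Recover and select normally. For a pACYC vector with chloramphenicol resistance, use 25 µg/mL.

Obtain complete plasmid sequences from several colonies, since a disabling change can sit anywhere, and bank the correct clones in the same host. If both constructs keep showing different defects, try another strain before screening further or calling your mutation toxic. If only the mutant suffers, the edit may be responsible. If an identical error recurs, inspect the template and primers.

Then run plaque assays on the mutant, the wild type, an empty vector and a target-gene deletion, with three or more biological replicates. Calculate fold protection as the titre on the empty-vector strain divided by the titre on the strain being tested.

Support for this precaution is qualitative and comes from BREX, so no strain can be assumed to suit every system. Your usual cells remain reasonable for a harmless single gene, or for an operon you have shown to be stable in them.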